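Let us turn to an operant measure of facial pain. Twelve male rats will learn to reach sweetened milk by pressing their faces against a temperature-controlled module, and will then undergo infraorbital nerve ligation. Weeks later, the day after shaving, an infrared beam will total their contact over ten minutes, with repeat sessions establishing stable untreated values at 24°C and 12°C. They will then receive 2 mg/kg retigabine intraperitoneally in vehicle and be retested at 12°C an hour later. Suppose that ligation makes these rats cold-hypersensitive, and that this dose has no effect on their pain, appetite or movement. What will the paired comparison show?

Contact time reflects a trade-off between wanting the milk and avoiding the cold. Cold-hypersensitive rats should therefore spend less time at the module at 12°C than at 24°C. If retigabine changes neither pain, appetite nor movement, any shift on retesting must come from something else that differs between the sessions.

One candidate is the injection, since the untreated sessions include neither a needle nor vehicle. Restraint can cause stress-induced analgesia, which might lengthen contact, while abdominal irritation might reduce drinking. To mimic relief, such an effect would have to recover an appreciable part of the cold-induced deficit a full hour later. The effects of a brief injection in rats accustomed to weeks of handling generally fade well within that time, and a small volume of a tolerated vehicle should do little. A large shift is unlikely, although a vehicle session would be needed to attribute any positive result specifically to the drug.

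Another candidate is the fixed order. Rats might keep learning the task, become accustomed to the cold or recover from the injury, all of which would favour the later session. Here, however, repeated sessions have already established stable values at the test temperature itself. Those processes would have to produce a sudden step after a plateau, which is improbable provided that the retest follows promptly, with the same shaving and feeding schedule.

The paired comparison should therefore show no systematic change in contact time at 12°C. Individual rats will vary in both directions, but the mean difference should lie near zero, with a confidence interval that probably includes it. Contact will remain below the 24°C values, correctly indicating persistent cold hypersensitivity and no detectable relief at this dose.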